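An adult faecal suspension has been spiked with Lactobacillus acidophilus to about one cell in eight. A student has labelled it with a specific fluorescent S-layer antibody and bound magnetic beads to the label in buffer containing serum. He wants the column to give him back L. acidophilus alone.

Beads hold the antibody, the antibody holds the target, and the target may hold other species. The magnet therefore collects the whole chain, despite washing. Purity requires breaking the last link, which appears to be protein. Trypsin can do so while preserving fluorescence and capture. He should wash out the inhibitory serum, incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, and then load the column. Because the evidence is narrow, he should check recovery against an undigested portion and verify purity by plating and sequencing.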